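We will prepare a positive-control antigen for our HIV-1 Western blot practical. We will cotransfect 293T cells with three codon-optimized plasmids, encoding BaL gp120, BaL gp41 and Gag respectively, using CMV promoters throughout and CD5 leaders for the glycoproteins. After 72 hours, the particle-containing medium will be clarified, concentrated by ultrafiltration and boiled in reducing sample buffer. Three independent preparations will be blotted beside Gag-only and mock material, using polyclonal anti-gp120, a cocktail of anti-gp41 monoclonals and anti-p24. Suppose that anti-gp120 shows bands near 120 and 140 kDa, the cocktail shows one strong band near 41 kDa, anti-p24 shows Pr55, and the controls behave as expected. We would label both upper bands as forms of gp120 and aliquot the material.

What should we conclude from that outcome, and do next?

A band near 140 kDa on an HIV blot naturally suggests uncleaved envelope or a gp41 oligomer. Here, though, gp120 and gp41 come from separate plasmids, so no precursor is encoded. A gp41 trimer could run at about 120 to 140 kDa, but it should react with the gp41 cocktail rather than anti-gp120. A gp120–gp41 complex is unlikely to survive boiling and reduction, and it too should be seen by the cocktail, whose strong 41 kDa band shows that it works. Serum proteins and Gag products would appear in the mock or Gag-only lanes.

Glycosylation, by contrast, can comfortably explain the gap. The gp120 polypeptide is only about 55 kDa and carries roughly two dozen N-linked glycans. A 20 kDa shift requires about 0.8 kDa more per site, comparable to the difference between a small high-mannose glycan and a sialylated complex one. Because glycans also slow migration disproportionately, only some sites would need to differ. Differently processed populations are therefore plausible after 72 hours of strong expression, perhaps including less mature protein released from dying cells. That origin is uncertain, but the identity of both bands as gp120 is well supported.

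Much of this gp120 is probably free in the medium, since ultrafiltration retains soluble protein along with particles. The blot therefore does not establish incorporation into particles, but a denatured positive control does not require it. Likewise, a glycosidase digest could explain the doublet without changing how the material is used.

With that pattern in all three preparations, conclude that the antigen contains gp120, gp41 and unprocessed Pr55 Gag, as expected without viral protease. Label both upper bands as gp120, probably differing in glycosylation, and aliquot the material as planned.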